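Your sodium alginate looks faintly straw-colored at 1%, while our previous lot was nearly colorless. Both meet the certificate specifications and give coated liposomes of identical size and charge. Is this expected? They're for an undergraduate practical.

Yes, that's normal. Alginate comes from brown seaweed, and traces of residual pigments and polyphenols vary between lots, so a 1% solution can range from nearly colorless to pale straw. With both lots in specification and giving identical size and charge, go ahead and use it. Just describe the solution as "colorless to pale yellow" in the handout so students don't think they've made a mistake.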